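Can a control fail while the assay works? Virologists sometimes discard cell lines that resist a standard control particle. Yet some of those lines admit other particles, probably because only the control's entry route is blocked, so useful lines are lost.

Botanists read a falling ratio of two fluorescent proteins as hormone signalling. At the centre of the shoot tip it falls even in a version that cannot respond, for reasons unknown. In both fields, an indicator departs from what it supposedly tracks.

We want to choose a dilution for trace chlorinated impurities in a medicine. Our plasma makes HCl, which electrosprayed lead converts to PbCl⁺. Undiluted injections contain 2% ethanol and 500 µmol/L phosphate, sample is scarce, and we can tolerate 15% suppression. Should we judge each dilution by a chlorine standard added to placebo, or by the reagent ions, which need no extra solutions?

The reagent ions resemble that control particle: one route closes, but others may stay open. They drop about 30% here, so you would reject the undiluted sample and dilute away your impurities. As with the plant sensor, you need to see what a known case reads.

Use the standard. Lead's chlorine signal falls only a third as much as its reagent ions, probably because newly formed PbH₂PO₄⁺ also ionizes HCl. Aqueous formation constants are a helpful predictor of such selectivity. Hold chlorine fixed, vary the placebo, take the least dilution retaining 85% response, and confirm by spiking real samples.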